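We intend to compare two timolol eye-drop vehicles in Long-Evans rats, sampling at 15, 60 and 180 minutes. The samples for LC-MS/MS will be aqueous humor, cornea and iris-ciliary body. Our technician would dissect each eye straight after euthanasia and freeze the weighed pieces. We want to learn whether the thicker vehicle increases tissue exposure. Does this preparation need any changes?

Your technician's fresh dissection is the right preparation. A melanin-binding drug in pigmented rats needs special handling when the retina must be measured apart from the pigment epithelium and choroid. A little of that dark tissue can greatly raise a retinal result, and 90 minutes in 10% formalin lets the retina come away almost clean.

All three of your samples come from the front of the eye and can be collected without that help. Fixation could also cost you signal, since it nearly halves corneal readings for dexamethasone and levofloxacin in albino rats.

After euthanasia, rinse residual formulation from the eye surface and withdraw about 10 µL of aqueous with a 30G syringe while the globe is still in place. Enucleate, cut out the cornea, and lift the iris-ciliary body into its own tube. Weigh and freeze the tissues promptly, using the same routine for both groups. Go ahead with unfixed eyes, and compare the vehicles by their concentration-time profiles in each sample type.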